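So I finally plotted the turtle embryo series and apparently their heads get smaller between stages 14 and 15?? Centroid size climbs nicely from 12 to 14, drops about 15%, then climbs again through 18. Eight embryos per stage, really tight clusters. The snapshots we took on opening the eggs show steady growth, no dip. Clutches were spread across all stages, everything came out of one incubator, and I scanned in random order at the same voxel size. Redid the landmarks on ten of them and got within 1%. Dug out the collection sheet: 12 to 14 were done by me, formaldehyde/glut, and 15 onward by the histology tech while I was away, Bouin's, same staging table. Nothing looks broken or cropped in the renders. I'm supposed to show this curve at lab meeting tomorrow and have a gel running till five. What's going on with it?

The dip is almost certainly a fixation artefact. It falls exactly where you switched to Bouin's, and your snapshots show steady growth before fixation. Bouin's can take roughly a quarter off the linear size of a soft embryonic head, probably by dehydration, while formaldehyde/glutaraldehyde tends to take only a few percent. The amount varies between labs and may differ in turtles, so check it as below. Stages 15 to 18 are probably all undersized, however tight the clusters. Other differences in the tech's handling, such as ethanol storage or stronger iodine if you stained, could add to it. A staging difference between you is much less likely, since that should also show in the snapshots.

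Here is what I'd do after five:

1. Measure the same distance, such as head length, in the snapshots and matching views of the scans for four or five embryos each at stages 14 and 15. Provided the photos have a scale, divide scan length by fresh length. A lower ratio at 15 confirms shrinkage after collection, and this should take under an hour.
2. Replot with points coloured by fixative and the line broken between 14 and 15. Put the photo measurements or representative snapshots alongside. For rough fresh sizes, divide each centroid size by your ratio for that fixative, which assumes similar shrinkage across axes and stages. Show these as estimates beside the measured values.
3. Ask the tech about time in Bouin's, washes and storage. If the ratios turn out equal, restage those embryos blind from the photos and check the voxel size imported into your landmarking software.

Tomorrow you can say, "Heads grow steadily within each series. The offset coincides with a change of fixative and collector, is absent in the fresh photos, and most likely reflects shrinkage in Bouin's."

Don't scale the later stages up by 15%, because the embryos also grew over that interval, so the true difference in shrinkage is probably larger. With no stage represented in both fixatives, a statistical correction would depend on an assumed growth curve. Be careful with shape comparisons too, since Procrustes scaling won't remove uneven shrinkage, and even heads that keep their size can distort if scanned in air.

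For the paper, split about ten embryos of one stage between the two protocols, photographing them in the same position when fresh, after fixation and after scanning, to measure the offset. If there are no more eggs, calibrate against the snapshots or analyse the two series separately.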